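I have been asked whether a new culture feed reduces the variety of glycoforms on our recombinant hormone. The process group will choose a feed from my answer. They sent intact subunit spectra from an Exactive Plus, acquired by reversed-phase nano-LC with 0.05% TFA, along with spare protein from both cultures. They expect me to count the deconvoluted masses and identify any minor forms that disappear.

My count is meaningful only if each mass is a glycoform. TFA adducts could inflate it with satellites while pushing real, weak forms below threshold, so I need to settle the acquisition first.

Turning up in-source CID is tempting, but on this instrument even 100 V may remove essentially nothing. All Ion Fragmentation (AIF) at just 10 eV can remove around nine tenths of the adducts. It acts in the gas-filled collision cell, which may transfer energy better, so the numbers are not comparable.

First, I will pick a strong, a medium and a weak glycoform. For each, I will sum the top three isotope peaks across the top three charge states.

Next, I will do the same for satellites at n × 113.993/z above them, with n from 1 to 3 and z the charge. I want unadducted intensity and the adducted-to-unadducted ratio from triplicates.

Then comes the main change, which is reinjecting with AIF at 10 eV. That may be enough if the subunits need TFA to separate.

If there is resolution to spare, I will keep AIF and switch completely to 0.05% difluoroacetic acid (DFA), which should leave hardly any adducts. Halved or blended TFA would still form them. With DFA, I must use n × 96.002/z and reselect charge states, which rise by about one. I expect earlier elution and possibly overlap. Going to 0.1% could restore separation but cost the weak forms I care about.

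I will keep whichever condition gives the most glycoforms with clean, non-overlapping isotope patterns above a fixed threshold, say 10,000, in all three runs.

Finally, I will compare AIF on and off for increased sialic acid loss (291.095 Da), since unchanged charge distributions cannot exclude damage. Support for this approach is narrow, so I will also test in-source CID on and off.

Only then will I compare feeds under identical conditions, labelling compositions as proposed.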